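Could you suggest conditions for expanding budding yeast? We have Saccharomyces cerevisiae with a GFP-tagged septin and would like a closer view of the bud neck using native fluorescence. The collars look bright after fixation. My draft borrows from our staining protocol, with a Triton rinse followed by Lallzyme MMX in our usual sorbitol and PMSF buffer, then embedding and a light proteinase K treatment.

Drop the PMSF. Lallzyme carries protease activity that seems to share the work of homogenization when proteinase K is as low as 3 U/ml of measured activity, so silencing it can leave cells small or deformed. To save your GFP, remove the early Triton rinse and polymerize with 0.05% fresh glutathione, which quenches radicals.

This rests on qualitative fission yeast observations, so try your species with and without inhibitor. Start at that proteinase K dose and keep the lowest one that enlarges cells and nuclei evenly, about fivefold.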